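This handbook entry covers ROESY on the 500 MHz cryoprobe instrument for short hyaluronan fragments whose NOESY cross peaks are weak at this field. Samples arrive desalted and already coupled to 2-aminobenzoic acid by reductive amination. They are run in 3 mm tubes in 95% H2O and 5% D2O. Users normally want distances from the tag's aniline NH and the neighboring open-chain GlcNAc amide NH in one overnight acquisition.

1. Plan around pH 9.4, because the amide can survive there while aniline exchange apparently slows. Generic rates point nearly two units lower.
2. Record 1D spectra at the ROESY temperature from pH 6 to about 10, sampling finely above 8.5. The suggested value comes from a single compound and may move with buffer and temperature.
3. Acquire where the poorer linker NH looks best, since both must supply distances.
4. Compare proton and carbon shifts with those at pH 6. Substantial changes mean your distances may describe only the alkaline form.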